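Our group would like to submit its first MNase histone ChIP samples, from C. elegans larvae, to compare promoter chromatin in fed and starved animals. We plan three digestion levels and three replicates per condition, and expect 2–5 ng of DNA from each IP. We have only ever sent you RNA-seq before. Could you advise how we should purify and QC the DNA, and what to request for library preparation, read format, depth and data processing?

Please request low-input, ligation-based ChIP-seq libraries with paired-end sequencing, for which 2–5 ng is enough. Include an input from every digest, making 18 IPs and 18 inputs, to help separate digestion effects from histone occupancy.

After reversing any crosslinks and treating with RNase A and proteinase K, purify on columns that retain fragments down to about 50 bp. Elute in 15–20 µl of 10 mM Tris, pH 8, in low-binding tubes, without gel selection or carrier DNA. Quantify by high-sensitivity Qubit, since NanoDrop is unreliable here. Run inputs on a Bioanalyzer or TapeStation, looking for a ladder that shifts toward 150 bp with digestion. Match fed and starved samples by these profiles, and send us the traces.

Specify no fragmentation, cleanups that retain short inserts, unique dual indexes and roughly 10–12 PCR cycles, with conditions balanced across batches. Paired 50 bp reads at 20–30 million pairs per library are a good starting point.

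For processing, ask for trimming, alignment to ce11 with matching annotation, duplicate marking, fragment length histograms, and normalized coverage and midpoint tracks for each digestion level. Also request separate tracks for fragments under 140 bp and 140–200 bp, each normalized to its own total. Even light digestion can cut fragile nucleosomes short, making occupied promoters look empty. This is less certain in worms than in flies and yeast, so check your lightest IP for short-fragment promoter peaks that fade with heavier digestion. Promoter plots should use experimentally mapped start sites, because trans-splicing obscures many worm gene starts.

Finally, stage-match the larvae, since starvation arrests development, and wash fed animals well so E. coli DNA doesn't consume input reads.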